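Two percent sugar is the customary ration for grading the growth of bifidobacteria. I've been reading that on one milk sugar, a strain can finish much denser when given under half that amount. Nobody knows why. What strikes me is that a conventional dose can sit beyond a peak, and testing it alone will never reveal this.

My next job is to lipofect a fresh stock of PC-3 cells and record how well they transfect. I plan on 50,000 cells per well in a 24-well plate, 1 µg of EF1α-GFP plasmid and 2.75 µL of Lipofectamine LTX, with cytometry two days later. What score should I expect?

I too would be grading cells at one inherited dose, which underrates them if the response has already turned downward. My plasmid stands in for the sugar, and percent green for culture density. I'd get roughly 40% and call the stock mediocre.

The bacteria can't tell me the mechanism or the best dose. For PC-3 specifically, about 0.1 µg gives nearer 70%, probably because less DNA provokes less innate defence. So I'll run 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, all with 2.75 µL of lipid and none with filler DNA. I'll read percent positive, brightness and viable count at 24 and 48 hours, then grade the stock at the smallest dose that matches the best result.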